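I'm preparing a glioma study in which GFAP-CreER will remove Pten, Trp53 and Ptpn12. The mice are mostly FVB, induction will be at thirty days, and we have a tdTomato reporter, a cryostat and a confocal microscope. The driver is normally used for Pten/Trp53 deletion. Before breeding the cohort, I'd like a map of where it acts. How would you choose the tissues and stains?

Start from the fact that a single identity marker will select every cell you alter. Such markers earn the word "specific" against only the alternatives someone tested, so unexpected positives tend to be given the expected name. A standard zebrafish macrophage reporter, for example, also lights up some neutrophils at tail wounds, and they are scored as macrophages unless given their own label.

If you choose stains from GFAP's known expression, labelled cells beside a vessel lumen will similarly be called astrocyte endfeet or Schwann cells, and your map will be too narrow.

GFAP-CreER can recombine in a small share of skin endothelium. In the line where this is known, that suffices for nearly fully penetrant angiosarcoma with your three genes, although the usual double deletion produces no vascular skin lesions.

Induce reporters exactly as planned and keep some uninduced. Survey brain and other organs, including mediastinum and head, foot and perianal skin. Add CD31 to your expected lineage markers everywhere, select vessels in that channel, and only then look for tdTomato in confocal stacks. Aim for 3,000 endothelial cells per site across several mice. If any are labelled, inspect the ageing cohort regularly for dark skin lesions.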